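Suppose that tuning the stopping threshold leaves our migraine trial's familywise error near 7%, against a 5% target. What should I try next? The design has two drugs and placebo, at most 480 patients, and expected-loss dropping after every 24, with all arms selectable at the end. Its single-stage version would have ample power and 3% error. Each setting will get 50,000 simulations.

Simulation noise is the obvious suspect, but 50,000 runs put the standard error near 0.1 percentage points. Notice instead that a few observations can end data collection for a candidate without ending its candidacy. Such rules probably preserve early flukes, since whatever seems certain is no longer worth sampling. With eight patients per arm at your first look, a lucky drug or unlucky placebo could yield a false claim of relief.

Dropping can breach the target even if every trial runs to 480 with the same final rule, so put the threshold aside. Turn early stopping off, simulate with no drug effect, and lengthen the first stage in steps of 24 until familywise error is at most 5%. Check that power survives. Only now return to the stopping threshold, replaying null and alternative trials over a grid and keeping the largest value that meets both targets. Confirm the pair of settings on a fresh set of simulations.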